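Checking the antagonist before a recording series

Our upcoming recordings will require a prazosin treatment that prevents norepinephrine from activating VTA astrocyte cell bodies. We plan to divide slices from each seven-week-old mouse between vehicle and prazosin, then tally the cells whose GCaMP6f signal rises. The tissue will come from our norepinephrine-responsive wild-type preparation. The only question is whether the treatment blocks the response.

1. Match the readout to the expected effect. A tally is inadequate for IP3R2 knockout VTA slices, where most somata can still produce a sustained rise at about a third of the wild-type oscillation height. That comparison needs amplitude, area and shape. Here, prazosin in responsive wild types leaves almost no somatic signal, so a tally is sufficient.
2. Run the vehicle slice first and verify its response. Not every lab sees norepinephrine activate wild-type VTA astrocytes, and silence under prazosin is informative only beside a working control.
3. Give both groups 10 μM norepinephrine for three minutes in 1 μM TTX, after three two-minute baselines. Equal handling lets you attribute the difference to prazosin.
4. Score cells chosen beforehand at 820 nm, so that selection does not depend on activity. Use the same one-minute response window in both groups and a threshold of baseline mean plus four standard deviations.
5. Accept a near-complete loss of responding cells as a successful block, and start the recording series.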